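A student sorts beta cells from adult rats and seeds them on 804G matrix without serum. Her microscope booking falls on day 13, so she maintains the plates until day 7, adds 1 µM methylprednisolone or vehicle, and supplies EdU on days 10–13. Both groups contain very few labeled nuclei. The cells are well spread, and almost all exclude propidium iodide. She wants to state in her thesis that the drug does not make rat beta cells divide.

The cells had already spent a week in culture when they first received the drug.

**Question 1. What can she conclude?**

She can write, "No increase when started on day 7; inconclusive because cells may have lost responsiveness." In this system, glucocorticoid treatment begun by day 3 works, but the response can be gone by day 6. Dye exclusion shows only that the cells are alive. Extra wells or a longer pulse would leave the late start uncorrected.

**Question 2. How should she prepare for another day 13 booking?**

She should lengthen the treatment, since early, continuous exposure keeps recruiting cells for about two weeks. She seeds on 804G in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. On day 1, she counts baseline live cells and adds vehicle or 1 µM 6α-methylprednisolone, renewing medium and drug on days 4, 7 and 10. She supplies 10 µM EdU on days 10–13, well beyond the two days that the first cells need to commit.

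Finally, she counts whole parallel wells with Hoechst and propidium iodide and divides the live counts by both vehicle and baseline, because labeling can rise without expansion. An increase of about half is a reasonable expectation.

**Question 3. How can she tell whether timing caused the original failure?**

She splits each preparation between day 1 and day 7 starts. Each arm receives six days of drug, EdU for the last three, and vehicle controls of its own age. A response confined to the early arm confirms a timing effect. If neither responds, she checks dose, glucose and EdU detection. This check is worthwhile because the evidence for the window is limited, its mechanism is unknown, and starts on days 4 and 5 remain untested.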